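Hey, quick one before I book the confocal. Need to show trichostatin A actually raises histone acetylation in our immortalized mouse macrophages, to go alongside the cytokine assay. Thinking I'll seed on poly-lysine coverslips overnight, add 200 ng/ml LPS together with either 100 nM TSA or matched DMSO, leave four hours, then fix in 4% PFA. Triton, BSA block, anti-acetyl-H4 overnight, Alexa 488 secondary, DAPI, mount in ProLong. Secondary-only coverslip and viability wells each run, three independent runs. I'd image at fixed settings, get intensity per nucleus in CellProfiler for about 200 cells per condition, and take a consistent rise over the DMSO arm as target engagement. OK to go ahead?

Trichostatin A enters cells readily and inhibits the major histone deacetylases at low nanomolar concentrations, so 100 nM for four hours should produce a clear rise in acetyl-H4. Inhibition is reversible, but going straight from treatment to fixation leaves little time for the mark to disappear. Histones are bound in chromatin and crosslinked by PFA, so Triton is unlikely to extract a meaningful share.

Formaldehyde reacts with free lysines, but the acetylated residues are largely protected, and fixation is the same in both arms. TSA may loosen chromatin and improve antibody access, which could exaggerate the size of the rise. That would itself be a consequence of the drug's action, however, and the claim is target engagement rather than an exact fold change. The secondary-only coverslip covers autofluorescence and secondary binding. Any primary antibody captured by macrophage Fc receptors should lie mostly outside the DAPI mask.

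LPS also alters acetylation, but it is present in both arms, so the comparison isolates the effect of TSA under the stimulation relevant to the cytokine assay. TSA could kill or detach some cells and leave a selected population, although four hours is short and the viability wells should reveal substantial toxicity. Changes in DNA content or nuclear shape could shift intensity per nucleus, particularly in a single confocal plane. Over this interval, those effects should be small beside the expected global increase in acetylation. Detector saturation in bright treated nuclei would tend to understate the rise rather than create one.

None of these risks is serious enough to justify a change, so go ahead as planned. A consistent increase in nuclear acetyl-H4 over the matched DMSO arm across the three runs can be read, with high confidence, as evidence that TSA engaged its target in these macrophages.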